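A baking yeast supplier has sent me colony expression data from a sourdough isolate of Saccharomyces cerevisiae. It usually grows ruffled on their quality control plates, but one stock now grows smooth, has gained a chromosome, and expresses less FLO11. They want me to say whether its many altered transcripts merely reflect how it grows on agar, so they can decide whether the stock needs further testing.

I should compare it with a smooth derivative of the original that still expresses FLO11, starting with two isolates lacking every CIS3 copy. Evidence for that choice covers one background, so I must verify both properties here.

Losing ruffles can leave expression nearly untouched. A FLO11 knockout, however, alters many genes, even its upstream regulators, and could match this stock simply because both lack Flo11. That match would falsely reassure the supplier.

I will profile both knockouts beside both stocks, estimate shape effects from the quietest equally smooth strain, and flag changes it fails to reproduce for further testing.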